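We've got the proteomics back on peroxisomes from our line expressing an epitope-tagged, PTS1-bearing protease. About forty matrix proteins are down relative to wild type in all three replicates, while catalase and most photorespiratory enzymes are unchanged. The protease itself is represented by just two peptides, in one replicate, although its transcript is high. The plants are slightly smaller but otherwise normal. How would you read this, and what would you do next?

My best bet is that the protease is active in the matrix and degrades a subset of proteins. Two peptides don't argue against that, since it may digest itself or work at low abundance, and tagged proteins can be scarce in purified peroxisomes despite being imported. They don't establish its location either. The main alternative is that overexpression competes for PEX5, reducing import of weaker cargo. An insertion effect or altered physiology could also change expression.

I'd proceed in this order:

1. Mine the existing data. Loss confined to PTS1 proteins, especially those with weak signals, suggests competition. Loss of PTS2 proteins too is less decisive, because their import also needs PEX5 in plants. A semi-tryptic search may reveal cleavage sites.
2. Blot total extracts and peroxisomes for the tag and two or three affected proteins, harvesting into hot SDS buffer for the totals and loading extra peroxisomal protein for the tag. For the affected proteins, normal totals with depleted peroxisomes suggest failed import, whereas fragments favour proteolysis. Check their transcripts by qPCR.
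3. Start a catalytically dead version now, and compare several independent lines at similar transcript levels. This is the decisive control: restored target levels implicate proteolysis, and greater protease accumulation suggests self-digestion.
4. Test sucrose dependence in darkness and IBA response, since healthy rosettes can conceal impaired beta-oxidation.

If the dead version also depletes them, test an unrelated PTS1 cargo. Hold off calling the forty substrates until you show direct cleavage.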